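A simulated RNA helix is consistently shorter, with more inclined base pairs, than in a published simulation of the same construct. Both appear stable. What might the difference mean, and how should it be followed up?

Most likely, the two simulations favour slightly different versions of the A-form helix because their parameters differ. Higher inclination normally accompanies greater roll, lower helical rise and a narrower major groove, so the shortening and inclination are probably one effect. Stability alone doesn't say which is more realistic.

The causes worth considering, likeliest first, are these:

1. The RNA force fields differ. Glycosidic and backbone torsion revisions, such as those separating ff99 from OL3, shift inclination, and CHARMM and Amber differ too. Compare exact versions and match them.
2. The water or ions differ. These can shift inclination by a degree to a few degrees, with higher salt tending to compact the helix. Match the water model, concentration and ion parameters, remembering that setup tools may change the ions along with the water. The Joung-Cheatham K+ for SPC/E binds the major groove and phosphates more than the TIP3P version at the same concentration, which may explain much of an apparent water effect.
3. The measurements differ. Curves+ and 3DNA use different axis definitions, and local rise is not helical rise. Use the same program and definitions, omitting two pairs at each end.
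4. Sampling is inadequate. A short run can retain its starting geometry or be biased by long-lived backbone flips. Check time series and alpha/gamma states, and compare independent replicas.

Check the analysis first because it is cheapest, ideally by putting the authors' trajectory or average structure through your own pipeline. Then plot inclination and roll along the sequence. A broad offset suggests parameters or definitions, while a localised one suggests fraying, a backbone substate or a bound ion.

If the gap survives, run three replicas of 0.5 to 1 microsecond under the published conditions, estimating uncertainty from the replica means. If that recovers their geometry, change one ingredient at a time towards your setup, switching water and ion parameters separately and counting bound cations to see which the inclination follows. If it doesn't, ask for their input files and compare topologies, restraints and electrostatics.

To judge accuracy, use solution data such as NMR residual dipolar couplings or X-ray scattering, since crystal packing also affects inclination. Without those, report the difference as model sensitivity.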